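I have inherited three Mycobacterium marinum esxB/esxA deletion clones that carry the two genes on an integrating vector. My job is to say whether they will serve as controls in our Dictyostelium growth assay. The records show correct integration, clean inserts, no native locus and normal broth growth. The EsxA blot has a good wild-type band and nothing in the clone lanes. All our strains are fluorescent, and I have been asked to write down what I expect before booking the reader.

I provisionally expect growth near wild type. Very little EsxA appears to suffice in amoebae, and this blot shows only that our antibody sees wild-type amounts. Predicting mutant-like growth could put me wrong by nearly the whole gap. The genotypes are right, so I will test and report all three.

I will follow fluorescence beside wild type and the mutant for about 72 hours at 25°C, with similar starting loads, in at least three independent experiments. Using fold change from the start to 72 hours, I will calculate (complement − mutant)/(wild type − mutant) and take uncertainty from the spread between experiments. Values reproducibly approaching one will satisfy me.

Separately, I will probe lysates and filtrates for both proteins, with long exposures, a mutant lane and diluted wild type. Faint EsxB would indirectly support EsxA production, since they are coexpressed.

The evidence for my expectation is thin, and the minimum amount is unknown. If rescue fails, I will check the lipid PDIM by thin-layer chromatography. If it succeeds, I still cannot claim normal secretion.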